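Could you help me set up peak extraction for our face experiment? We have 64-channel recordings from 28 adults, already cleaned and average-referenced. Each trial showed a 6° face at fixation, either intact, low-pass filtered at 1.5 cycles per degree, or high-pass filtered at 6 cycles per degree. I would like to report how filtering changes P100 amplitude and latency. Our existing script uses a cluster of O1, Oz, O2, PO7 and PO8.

The most important change is to replace that cluster with separate measurements at PO7 and PO8 for all three face types. With stimuli like yours, the high-pass response can be negative at O1, Oz and O2 just when you expect the P100, probably because fine detail evokes an overlapping occipital negativity. Your cluster would then mix opposite polarities in one condition, shrinking its peak and distorting its timing. Removing Oz alone would leave two affected channels.

1. Before extracting anything, draw a grand average for each face type at each of the five electrodes, and map the scalp around 100 ms. Do not collapse across face types, since two positive responses can conceal a negative one.
2. Retain only electrodes with a positive-going peak for every face type. Decide from polarity and shape, never from the size of the filtering effect. Findings differ among labs and the size of the pooling bias is unknown, so these plots are your test of whether the concern applies.
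3. Set a single window with a margin around every condition's peak. Begin with 60 to 140 ms and go later if necessary, as the high-pass peak can fall close to 140 ms.
4. In each participant's condition average, save the amplitude and latency of the highest local maximum at each electrode.
5. Review the picks. Each must come before the N170, the negative peak at P7 and P8 between 130 and 200 ms. Flag missing peaks and look for reversed polarity there. If picks pile up at a boundary, widen the window for all conditions and rerun.
6. Analyze both measures with spatial frequency and hemisphere as within-participant factors.

Build no expected order into the script, because labs disagree on both the relative timing and the relative size of the high-pass P100. Some overlap may also remain laterally, so an earlier peak would not prove faster processing.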